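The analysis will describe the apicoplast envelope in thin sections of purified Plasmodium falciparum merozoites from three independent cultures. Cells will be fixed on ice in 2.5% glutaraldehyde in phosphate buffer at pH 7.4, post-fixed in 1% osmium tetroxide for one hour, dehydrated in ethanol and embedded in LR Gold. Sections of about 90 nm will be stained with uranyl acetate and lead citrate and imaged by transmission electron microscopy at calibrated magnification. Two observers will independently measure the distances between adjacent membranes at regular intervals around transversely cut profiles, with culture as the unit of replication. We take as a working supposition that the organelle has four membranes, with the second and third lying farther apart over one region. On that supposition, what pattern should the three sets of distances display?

A free merozoite loses invasiveness within minutes, so it may be ageing by the time purification ends. Its apicoplast, however, is sheltered in the cytoplasm, and loss of invasiveness does not imply a disrupted envelope. Cold glutaraldehyde then cross-links the surrounding proteins, and osmium stabilises the membranes before ethanol and resin arrive.

During these steps the organelle could shrink or its membranes could separate. Shrinkage of roughly 10–20% would change absolute distances while preserving their order. Erasing or mimicking the pattern would require a selective change in one particular gap, whereas damage is more likely to produce irregular blisters in various gaps, along with swelling of other organelles. A 90 nm section can also blur curved membranes, but measuring transverse profiles where all four are distinct limits that error.

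On the stated supposition, the first-to-second and third-to-fourth distances should form narrow distributions and remain fairly constant around each profile. The second-to-third distance should have a similar baseline but rise over one continuous arc, giving a larger mean, greater variance and a right-hand tail or second mode. Sections that miss the widened region will show three fairly uniform gaps, so the medians may differ little. The pattern should recur in all three cultures and will be clearest when distance is plotted against position around the profile.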